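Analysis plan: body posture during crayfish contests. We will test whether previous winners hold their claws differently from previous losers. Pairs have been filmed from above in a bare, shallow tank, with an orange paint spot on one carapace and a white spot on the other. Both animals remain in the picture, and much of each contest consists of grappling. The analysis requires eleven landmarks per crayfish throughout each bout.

We will track both contestants in one single-animal DeepLabCut project (`multianimal=False`), defining 22 parts that carry identity, such as `orange_rostrum` and `white_rostrum`. This mode always predicts every part. Multi-animal mode must assemble and link detections, which loses points and confuses individuals during contact, even with many more labels.

Skeleton links will stay within each crayfish. We will label both animals by paint color, sample grappling heavily, and add about 200 frames per round until held-out accuracy plateaus.

Because support for this approach is limited and mostly from mice, we will check both modes against hand-labeled grappling and separated scenes. A point will count as correct if its identity and landmark are right and it lies within 3 mm. We will select by correct points over all ground-truth points. Correct points over predicted points will be secondary, since that ratio ignores gaps.

Position, landmark and identity errors will be counted separately, as the first two may increase. We will flag jumps and implausible body lengths, and discard intervals before both animals are present.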